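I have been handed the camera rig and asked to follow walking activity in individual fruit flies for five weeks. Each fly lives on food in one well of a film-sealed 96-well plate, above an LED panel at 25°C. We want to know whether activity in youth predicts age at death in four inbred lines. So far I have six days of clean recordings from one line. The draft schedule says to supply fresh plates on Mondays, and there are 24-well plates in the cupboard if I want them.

What will a well be like by Sunday? My instinct is to worry about dry food, but moist food under film is more likely to leave the well too wet. Water condenses, the drops merge, and flies appear to die by getting caught in them. My camera would score that as the end of a natural life. Lines differ in their tolerance, so I could even find a link between activity and lifespan that the housing created.

The Monday schedule is therefore the main thing to change. Fresh plates every 2–3 days improve survival in lines that do badly on weekly changes. The 24-well plates can stay in the cupboard, since bigger wells do not help and may be worse for old flies.

Here is my plan.

1. I will dispense about 170 µL of food into each of the 96 wells, and seal only when it is cool and its surface is dry.
2. I will cut a cross above each well so that I can aspirate flies in and out without anesthesia.
3. I will move every fly to the same position in a new plate on Monday, Wednesday and Friday. If I cannot keep up, I will record fewer plates.
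4. I will add a circulating fan and even out the lighting, because temperature differences could encourage condensation.
5. I will log droplets and any wet or stuck bodies at each move.
6. For each day since transfer, I will divide deaths by the flies alive at that day's start. A rate that keeps climbing and then dropping on fresh plates would point to the housing.

Could I relax the schedule later? Six days with one line tells me nothing about old flies or the other lines. I would first need all five weeks, for every line and sex, on replicate plates at both intervals with vials alongside. The most sensitive line would set everyone's schedule, and I would distrust any gap that narrowed with frequent changes.

The evidence is limited to males of a few strains, and water is only the likely cause, so I will not assume these flies reach their full lifespan.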